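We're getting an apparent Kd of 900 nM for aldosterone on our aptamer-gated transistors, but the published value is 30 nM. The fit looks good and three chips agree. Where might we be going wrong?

You may not be going wrong at all. My best bet is that the published 30 nM was measured in solution or in a different buffer, and your tethered aptamer really is weaker. Three agreeing chips show reproducibility, but would share any systematic error.

First compare your conditions with the paper's, including salt, magnesium, pH, temperature, cosolvent and the exact oligo. Diluting buffer to reduce charge screening can cost a lot of affinity, so refold and titrate in the published buffer. If that doesn't help, suspect crowding or the attachment. Try five to ten times lower aptamer loading, a short spacer or tethering by the other end. Any competing complementary strand will also raise the apparent Kd.

Next, you may be delivering less aldosterone than you think, through a stock error, incomplete dissolution or losses to tubing and PDMS. Make a fresh stock in ethanol or DMSO, dilute in glass and keep the solvent constant at around 0.1%. Reading too early or depleting a tiny droplet also shifts the curve to the right. Hold 30 nM on a chip until the signal settles, then replace it with fresh solution. A slow rise calls for longer incubations, while a further step calls for more volume.

Check the fit too. It needs a real plateau, which here means going to about 10 µM, and drift during an ascending titration can look like binding. Run blank additions on the same schedule and a scrambled control, and fit the gate voltage shift, since current need not track occupancy linearly.

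I'd start with fresh stock in the published buffer. If the gap remains, measure your oligo in solution, ideally by the paper's method. A result near 30 nM points to the surface or readout, while one near 900 nM points to the oligo or the published value. If the controls are clean, report 900 nM as the device's apparent Kd.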